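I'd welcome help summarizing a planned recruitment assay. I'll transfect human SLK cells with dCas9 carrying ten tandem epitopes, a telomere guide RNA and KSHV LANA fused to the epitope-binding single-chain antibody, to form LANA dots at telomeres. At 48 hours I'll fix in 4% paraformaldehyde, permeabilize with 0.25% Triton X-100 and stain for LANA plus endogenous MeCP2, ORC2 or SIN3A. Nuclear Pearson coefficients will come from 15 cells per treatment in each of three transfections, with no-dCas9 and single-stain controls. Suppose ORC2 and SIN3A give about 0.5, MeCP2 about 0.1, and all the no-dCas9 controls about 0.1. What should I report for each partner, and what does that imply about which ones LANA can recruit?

Let's start with whether MeCP2 is free to move. It binds methylated DNA, but much of it exchanges within seconds to minutes. Sequestration would have to keep nearly all of it from a concentrated bait for 48 hours, which seems unlikely.

Next we follow the materials. The guide puts LANA on TTAGGG repeats, which lack CpG, the ten epitopes cluster it, and the antibody fusion could cover a binding surface. We are therefore testing one particular presentation, and could miss binding that needs MeCP2 already assembled on methylated DNA. Paraformaldehyde can miss fleeting contacts or mask epitopes, but Triton comes after fixation and should not strip a stable pool. With clear nuclear MeCP2 staining, selective loss at the dots is unlikely.

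Could the scaffold produce our positives? Some ORC2 normally sits at telomeres, and omitting dCas9 removes the dots, so that control does not measure this overlap. However, reaching 0.5 across the nucleus would require prominent telomeric foci from a widely distributed protein, which is unlikely. Tethering the antibody without LANA would confirm this, while our single stains cover bleed-through.

We should report that tethered LANA recruits ORC2 and SIN3A, each at about 0.5 against 0.1, and shows no detectable recruitment of endogenous MeCP2, at 0.1 against 0.1. That reading stands for this configuration. It does not establish direct binding for the positives or exclude a LANA–MeCP2 interaction elsewhere, and tethering MeCP2 would test whether recruitment works in the opposite direction.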